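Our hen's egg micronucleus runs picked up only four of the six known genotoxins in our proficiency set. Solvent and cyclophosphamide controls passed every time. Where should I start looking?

Start with what the two misses have in common, especially dose and solubility. My first suspect is too little exposure. Cyclophosphamide is potent and water soluble, so it can pass while harder compounds fail.

If viability stayed high at the top dose, go higher, up to the solubility limit or 100 mg per egg. Look for residue on the inner shell membrane, and if you find any, change vehicle. The usual first choices are 300 µL of water or 50 µL of isopropyl myristate. If viability instead fell abruptly, you may have stepped over a narrow active range, so use roughly 1.5-fold steps up to a dose leaving at least 40% alive.

If toxicity capped the dose below 1 mg per egg, as happens with benzo[a]pyrene on day 8, embryos may be dying at doses too low to induce micronuclei. Retest with a single day 9 dose, still sampling on day 11. Redo the range finding, as they may then tolerate two to ten times more.

Next comes scoring, which is cheapest to check and worth doing before ordering eggs. Have a second reader score the existing slides blind, at 2,000 definitive erythrocytes per egg. Compare your controls with published values too, since a high or variable background can pass your criteria yet bury a modest increase.

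If you dosed repeatedly on days 8, 9 and 10, go back to a single dose, since a higher cumulative dose doesn't reliably improve detection.

If both stay negative at toxic doses, exchange slides and test material with an experienced laboratory, and confirm that they are established positives in eggs specifically.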